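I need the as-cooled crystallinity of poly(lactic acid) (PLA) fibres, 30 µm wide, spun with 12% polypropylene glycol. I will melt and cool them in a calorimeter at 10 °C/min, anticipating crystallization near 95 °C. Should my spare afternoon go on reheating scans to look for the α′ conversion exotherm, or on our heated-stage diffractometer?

The scans rely on an interpretation learned from another composition, and inherited expectations pull answers toward their origin. Gene editors similarly underestimate editing far from a DNA cut in Plasmodium knowlesi, probably because it lacks a repair route that familiar organisms have.

Your familiar organism is neat PLA. Following it, you would assign α′ and, if the crystals were α, overshoot by roughly 30%.

Choose the diffractometer. PLA with polyethylene glycol can cool into α below 100 °C, then gain enough α′ on reheating to show that exotherm. I only suspect this of your additive. Record patterns after cooling and while reheating, looking for emerging low-angle shoulders. Assign the steps independently, and divide by 106 J/g at 95 °C if cooling gives α, or 81 J/g if α′.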